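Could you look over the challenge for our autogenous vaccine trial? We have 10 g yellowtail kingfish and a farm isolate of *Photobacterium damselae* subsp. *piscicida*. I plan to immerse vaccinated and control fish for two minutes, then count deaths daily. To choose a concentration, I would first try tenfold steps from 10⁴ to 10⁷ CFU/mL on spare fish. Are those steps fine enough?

Deaths after a bath depend on bacteria getting inside the fish, and this organism crosses skin and mucus poorly. Although it kills small kingfish readily by injection, two-minute baths kill only some, leaving relatively high survival and no consistent dose response across your range. Finer steps are unlikely to help.

With ethical approval, anesthetize each fish and make one 1–2 mm scalpel cut on the tail before immersion. Mortality then rises with concentration. Run your series in cut, unvaccinated fish from the trial cohort, and pick the dose from those results.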